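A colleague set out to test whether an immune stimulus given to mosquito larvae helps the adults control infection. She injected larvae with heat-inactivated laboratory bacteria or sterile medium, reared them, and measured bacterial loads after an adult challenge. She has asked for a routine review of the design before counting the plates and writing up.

Killing the inoculum is the customary guard against carryover, but it can also erase protection, which seems to need a stimulus lasting through metamorphosis. She should make live E. coli the main larval injection, since in Anopheles gambiae it can more than halve adult loads. An antibiotic-sensitive larval strain, a resistant challenge strain and selective plates will keep the counts clean. Untreated, sterile medium, killed-cell and undegradable bead groups should run alongside. The evidence is narrow, so she should see whether beads protect her mosquitoes and whether unchallenged adults retain bacteria.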